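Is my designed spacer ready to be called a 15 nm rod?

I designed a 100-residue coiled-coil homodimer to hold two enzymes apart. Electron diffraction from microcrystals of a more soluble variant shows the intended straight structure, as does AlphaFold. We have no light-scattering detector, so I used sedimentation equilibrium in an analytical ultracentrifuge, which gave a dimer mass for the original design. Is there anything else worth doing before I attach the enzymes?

Best answer: Most people would first repeat the run at more rotor speeds, or try a second predictor. Neither establishes length. Sedimentation equilibrium reports mass regardless of shape, and your two chains could be hairpins packed into a stubby four-helix bundle. With little energy separating helix packings, a lattice and a predictor can both miss the one adopted in buffer.

Do use the centrifuge to weigh the original and the variant at concentrations spanning tenfold, as small substitutions can change the assembly. Then take the original for SEC-SAXS, which is small-angle X-ray scattering directly after a size-exclusion column, at a loading that gives essentially one species.

Two numbers largely settle your question. One is the maximum dimension of the pair-distance distribution, P(r). A helix rises about 1.5 Å per residue, so you want around 150 Å, remembering any ends absent from the crystal model. The other is the cross-sectional radius, Rc. Fit the linear stretch of ln[qI(q)] = constant − q²Rc²/2, keeping qRc under about 1.3. Here I is intensity and q = 4π sin(θ)/λ. You are hoping for 8–9 Å. If you get 10–14 Å and a length nearer 75 Å, your spacer has probably doubled over. Those radii are rules of thumb for pure, rod-like samples.

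Next, calculate whole curves from complete versions of each candidate. Compare residuals and χ², for which 1–2 is often good, and reject anything with the wrong mass or dimensions.

If it looks compact, build the hairpin dimer and fit again. Should you have an extended antiparallel tetramer structure, take half and bridge neighbouring cut ends with short loops without disturbing the core. Check stability in several molecular dynamics runs against decoys offset by one to eight residues. Choosing between similarly shaped registers or orientations takes crosslinks or mutations.

There is too little evidence to say how common this is, but measure yours before cloning the fusions.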